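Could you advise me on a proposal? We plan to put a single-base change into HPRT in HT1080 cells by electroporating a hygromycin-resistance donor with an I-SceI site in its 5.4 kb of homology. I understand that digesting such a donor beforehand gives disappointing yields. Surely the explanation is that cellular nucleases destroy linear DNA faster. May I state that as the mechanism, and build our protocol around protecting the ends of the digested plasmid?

You can state the effect as fact, but offer degradation only as a possible reason. In this system, pre-cut donor gives about a third as many resistant colonies per viable cell as circular donor delivered with an I-SceI expression plasmid. A smaller share of those colonies are targeted, and you may get none. The cause is unsettled. Poorer delivery of linear DNA to the nucleus could also explain it, so end protection would be a gamble.

For the proposal, write: "Pre-cut donor targets HPRT less efficiently in electroporated HT1080 cells, possibly because it is degraded faster or less of it reaches the nucleus." Then build on cutting inside the cell, which works whatever the explanation and raises targeting roughly tenfold over circular donor alone.

1. Position the I-SceI site roughly 0.5 to 1.2 kb from your base change, because edits near the cut are often lost. Expect a fifth to a third of targeted clones to keep it at the near end and about two thirds at the far end. Targeting is less frequent at the far end, so no spacing is a proven best.
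2. Leave the donor circular. Electroporate 10 micrograms with 12.6 to 13.3 micrograms of plasmid expressing nuclear-localized I-SceI, in 0.8 mL.
3. Select in hygromycin. Plan for many thousands of colonies, since on the order of one per thousand will be targeted.
4. Test both junctions by PCR, and confirm that the single unmodified HPRT copy is gone.
5. Sequence the edited position in every targeted clone.
6. Targeting inserts the whole plasmid and duplicates the homology. If your backbone carries HSV thymidine kinase and you want it removed, counterselect with ganciclovir and genotype again. Only a minority of survivors both lose the backbone and keep the edit.

Drop end protection from the protocol, and prepare circular donor and the I-SceI plasmid.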